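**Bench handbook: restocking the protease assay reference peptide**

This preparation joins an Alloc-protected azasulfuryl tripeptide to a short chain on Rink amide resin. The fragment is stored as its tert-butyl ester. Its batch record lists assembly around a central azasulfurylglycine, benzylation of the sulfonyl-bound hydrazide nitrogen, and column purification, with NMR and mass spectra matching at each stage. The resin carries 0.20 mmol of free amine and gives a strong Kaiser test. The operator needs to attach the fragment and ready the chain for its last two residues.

The product mixture from such a coupling is shaped by what the sulfonyl-bound hydrazide nitrogen carries when the acid is activated. If it carries hydrogen, the fragment can split and leave only its N-terminal residue on the resin, or cyclize to a sulfahydantoin. Such fragments need temporary Fmoc protection there. This batch already has a benzyl group in that position, so use ordinary direct coupling.

1. Treat the ester with 1:1 TFA/dichloromethane for 1.5 hours at room temperature. This frees the acid and leaves Alloc in place. Evaporate thoroughly, because leftover TFA interferes with coupling.
2. Swell the resin in DMF so that the fragment can reach the amines inside the beads.
3. Add 0.25 mmol each of the acid, diisopropylcarbodiimide and HOBt in DMF, and shake for 18 hours. Using 1.25 equivalents conserves the fragment, and the long reaction makes up for the small excess.
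4. Wash the resin and run a Kaiser test to look for remaining amine. Cleave a few beads for LC-MS as well, since a color test cannot identify what has attached. Look for the mass of the full benzylated chain bearing Alloc.
5. Cap with acetic anhydride so that unreacted chains cannot grow in later cycles.
6. Remove Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF, twice for 2 hours. This exposes the N-terminal amine.
7. Wash with 0.5% sodium diethyldithiocarbamate to clear palladium residues, which can hinder elongation. Rinse with DMF and add the last two residues.

No alkylation on resin is required, because the side chain arrives with the fragment. Installing it in solution is the preferred route for a single compound that the lab makes repeatedly.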